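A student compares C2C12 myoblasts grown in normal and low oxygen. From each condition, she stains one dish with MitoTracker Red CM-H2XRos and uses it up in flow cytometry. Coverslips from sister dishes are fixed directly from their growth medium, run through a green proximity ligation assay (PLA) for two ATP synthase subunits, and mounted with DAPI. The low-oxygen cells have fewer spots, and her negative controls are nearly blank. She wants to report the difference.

A hasty reading would blame MitoTracker for the lower count and discard a usable comparison. The cells she counted never received the dye.

Question 1. When would MitoTracker put such a count in doubt?

Answer. It would matter if the PLA cells had been loaded before fixation. MitoTracker Red CM-H2XRos can reduce detected spots, possibly unequally between conditions, because uptake depends on membrane potential. Counting and mitochondrial staining then belong on separate, parallel coverslips.

Question 2. Does she need to repeat or correct her assay on that account?

Answer. She does not, because the dye went only into the flow cytometry dishes. She should count as usual, making maximum projections of whole-cell z-stacks, applying one threshold set from the negative controls, and dividing total spots by nuclei.

Question 3. What can she conclude?

Answer. If independent experiments agree, she can report fewer spots per cell in low oxygen. To claim less association per amount of mitochondria, she should also divide mean spots per cell by mean mitochondrial content per cell, preferably measured by immunofluorescence.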